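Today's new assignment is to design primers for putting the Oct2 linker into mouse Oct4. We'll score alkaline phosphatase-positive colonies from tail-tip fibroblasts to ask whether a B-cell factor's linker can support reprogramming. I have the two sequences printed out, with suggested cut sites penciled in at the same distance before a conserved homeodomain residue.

Oct2's basic cluster is a residue longer than Oct4's. Cutting at equal distances could therefore bring along an arginine disguised as linker, and I might mistake its effect for the linker's.

I'll align the complete clusters end to end, with a gap inside Oct4's. My primers will join the last Oct2 residue before its cluster to the first residue of Oct4's cluster, even if overall length shifts. Evidence that one arginine matters is slim, so I'll test versions with and without it against wild type at similar expression.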